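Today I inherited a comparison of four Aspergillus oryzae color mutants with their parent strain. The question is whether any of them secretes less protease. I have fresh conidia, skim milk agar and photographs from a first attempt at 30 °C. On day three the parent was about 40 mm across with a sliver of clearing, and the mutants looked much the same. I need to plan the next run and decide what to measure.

These rings arise as enzyme moves outward and digests milk protein, while the colony advances behind it. If the hyphae keep pace, strong and weak producers both show a sliver. I could look on day two, but there may be too little enzyme then. I need to stop the fungus and give its protease more time.

I'll put about 1,000 conidia on each replicate plate, all poured equally deep from one batch without nitrate. They get three days at 30 °C, after which I'll ink the edges and photograph them. Then comes the step that matters most: seven days at 4 °C, bagged against drying. The colonies should stall while digestion creeps onward. On day 10 I'll log colony diameter C, clearing diameter H and (H − C)/2.

Evidence for these exact timings is thin, so I'll pilot them, watching for unmoved edges, clearing around the parent and an opaque blank. Crowded plates would mean shorter growth for all five strains. Subtle defects may escape me, and any apparent loss needs a supernatant assay at our working pH and temperature.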